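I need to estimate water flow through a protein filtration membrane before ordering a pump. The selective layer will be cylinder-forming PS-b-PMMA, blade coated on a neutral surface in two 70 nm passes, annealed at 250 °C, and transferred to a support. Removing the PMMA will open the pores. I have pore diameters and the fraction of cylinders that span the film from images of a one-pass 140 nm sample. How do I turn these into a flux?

Best answer: Your images come from one pass, but your membrane will be made in two. That can change the number of pores that cross it.

When the first coat survives, the layers apparently form domains separately before they mix, and the resulting orientation can persist through annealing. PMMA cylinders that wander in one thick coat may run straight through two thin ones, so your present count could badly underestimate flow.

Confirm that the pass thicknesses add, then anneal and image a lone 70 nm coat. If it orders vertically, provisionally expect two layers to register and fuse into continuous channels. Support for this is qualitative, so get your count from the real two-pass film. Infiltrate a spare piece with metal oxide, remove the polymer, and inspect its cross-section, since top views cannot reveal dead ends.

Then estimate the flux as J = nπr⁴ΔP/(8μL), where n is through-pores per area, r is pore radius, ΔP is pressure drop, μ is viscosity, and L is pore length. This neglects the support's resistance, so confirm it with a flow measurement.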